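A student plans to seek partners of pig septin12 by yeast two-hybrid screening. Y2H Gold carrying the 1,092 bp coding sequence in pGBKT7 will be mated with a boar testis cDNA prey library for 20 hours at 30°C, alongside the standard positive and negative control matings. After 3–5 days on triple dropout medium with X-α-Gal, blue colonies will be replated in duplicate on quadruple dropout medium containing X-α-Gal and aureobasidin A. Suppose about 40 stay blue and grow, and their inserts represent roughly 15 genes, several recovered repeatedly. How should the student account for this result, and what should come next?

Let's first ask whether septin12 could be switching on the reporters by itself. The standard control matings do not test that, because they use other baits. But we can work out what autoactivation would look like. Every diploid carries the bait, and a reasonable mating produces roughly a million diploids or more. A bait that activated the reporters well enough to pass this selection would give a lawn or thousands of colonies, with largely unrelated inserts.

We instead have about 40 colonies representing 15 genes, several recurring, after selection for histidine and adenine independence, aureobasidin resistance and blue colour. That pattern indicates that growth depends on the prey. Weak bait activity might contribute a few stragglers, but it is unlikely to explain the collection.

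Prey dependence still leaves room for individual false positives. Some preys are sticky, bind the Gal4 DNA-binding domain or activate the reporters without septin12, and abundant testis transcripts can recur simply because they are common in the library. These could remove several genes from our list. We should therefore check whether repeats are identical clones or different overlapping fragments, since the latter are stronger evidence and also suggest a binding region.

The student should report an apparently successful screen yielding about 15 candidate septin12 partners. Next we rescue the prey plasmids, confirm their reading frames and retest each in fresh yeast against septin12, empty pGBKT7 and an unrelated bait such as lamin. We include septin12 with empty prey vector to document the background. We then prioritise bait-specific hits with independent clones or plausible roles in sperm development, with other septins being especially credible. Co-immunoprecipitation or pull-down, followed by colocalisation in boar testis or sperm, would show which candidates are likely to be partners in the animal.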